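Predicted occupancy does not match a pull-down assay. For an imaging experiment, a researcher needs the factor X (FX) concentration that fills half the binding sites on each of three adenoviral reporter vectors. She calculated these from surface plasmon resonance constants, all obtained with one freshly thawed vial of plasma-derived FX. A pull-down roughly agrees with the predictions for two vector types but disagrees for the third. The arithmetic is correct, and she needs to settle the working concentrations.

Check the input constants before adjusting any concentrations. Occupancy is C/(C + KD), where C is free FX, so a twofold error in KD makes the half-occupancy concentration wrong twofold. Active factor Xa carried in plasma FX can compromise the measurement for one adenovirus type while others measured from that vial remain sound.

To correct this, expose the FX to the covalent Xa inhibitor GGACK at 125 µM for 30 minutes on ice. Follow with dialysis at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Quantify the recovered protein and make sure it no longer cleaves a chromogenic Xa substrate. Remeasure all three buffer-matched vectors on new surfaces, recalculate from acceptable 1:1 fits, and repeat the pull-down with treated FX.

Do not rescale the old constants. Support for this artifact is observational, and its direction and magnitude are unknown. Running a mock-treated aliquot on its own fresh surfaces will show whether inhibition matters here. If it does not, examine aggregation and transport limitation.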